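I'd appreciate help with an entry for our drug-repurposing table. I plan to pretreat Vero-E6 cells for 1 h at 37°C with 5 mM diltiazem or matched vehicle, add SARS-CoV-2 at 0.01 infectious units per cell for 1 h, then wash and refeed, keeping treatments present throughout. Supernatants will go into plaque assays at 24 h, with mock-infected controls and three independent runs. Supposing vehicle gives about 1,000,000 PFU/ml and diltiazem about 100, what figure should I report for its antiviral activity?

Let's put the arithmetic up first. Going from 1,000,000 to 100 PFU/ml is a 4-log drop, or 99.99%. To call that antiviral activity, we need the treated wells to contain cells that are still capable of making virus.

So what else does diltiazem do at 5 mM? It blocks calcium channels at micromolar concentrations or below, but it is also a lipophilic weak base that accumulates in lysosomes and partitions into membranes. As a rough estimate, we would expect toxicity in cultured cells over a day at a few hundred micromolar. We are about tenfold or more above that, at over 2 mg/ml for some 25 hours, and roughly ten thousand times above therapeutic plasma levels. We should expect most of the monolayer to be dead or detached, and the wash will remove loosened cells. That damage could readily account for the entire drop, and the remaining 100 PFU/ml could simply be leftover inoculum. Matched vehicle doesn't control for this, and mock supernatants give no plaques whether their cells are alive or dead.

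We also carry drug into the plaque assay. Counting 100 PFU/ml requires nearly undiluted supernatant, and even a tenfold dilution contains 500 µM diltiazem, while the vehicle samples are drug-free. That could suppress plaques further, although it is secondary to losing the producer cells.

We therefore have no antiviral figure to report from this design. If it has to appear in the table, we write "yield reduced by 4 log10 at 5 mM; cytotoxicity expected; antiviral activity not determinable." For a usable entry, we run a dilution series, roughly 1 to 500 µM, alongside viability measurements on uninfected cells with identical exposure, extending those up to 5 mM. We then report EC50, CC50 and the selectivity index, crediting only reductions at concentrations where the cells stay healthy.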